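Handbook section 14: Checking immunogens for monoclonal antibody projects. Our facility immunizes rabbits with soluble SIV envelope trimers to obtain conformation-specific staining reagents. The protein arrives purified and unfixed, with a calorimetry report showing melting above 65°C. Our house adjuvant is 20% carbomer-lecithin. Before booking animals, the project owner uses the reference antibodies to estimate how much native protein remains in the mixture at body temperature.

1. Incubate at 37°C and sample at 0, 2, 6, 12, 24, 48 and 72 hours. This adjuvant can leave even thermostable HIV Env undetectable within three days.
2. Express apex and receptor-site binding separately as percentages of untreated starting signal. Both can disappear together, which their ratio would conceal.
3. Run native gels, because extending the HIV pattern to SIV is an assumption that needs checking.
4. If loss is rapid, test cross-linked protein or saponin complexes. In saponin, unfixed HIV Env keeps about half its binding for a week.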